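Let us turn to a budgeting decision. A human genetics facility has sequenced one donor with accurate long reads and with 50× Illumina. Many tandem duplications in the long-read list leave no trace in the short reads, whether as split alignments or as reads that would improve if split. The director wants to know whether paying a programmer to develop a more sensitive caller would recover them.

That depends on why they vanished, and absent evidence cannot show that their junctions match the reference. Expect about three in four to be recognisable but sparsely covered by correct reads.

So first reconstruct each allele accurately from long reads. Slide a read-length window across its breakpoints, and ask what share of positions align better once the variant alone is edited into the reference. Below 0.3, the junction says little; from 0.5, it is distinctive. Next, count real reads crossing that allele's junction flawlessly. Fewer than five suggests a sequencing problem. The programmer's best prospects are variants high on both measures.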